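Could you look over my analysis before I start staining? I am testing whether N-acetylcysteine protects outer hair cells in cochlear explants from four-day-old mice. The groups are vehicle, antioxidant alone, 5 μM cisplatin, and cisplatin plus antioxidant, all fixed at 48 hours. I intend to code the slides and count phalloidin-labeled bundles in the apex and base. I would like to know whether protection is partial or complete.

What stands out is that you may claim complete protection against cisplatin, a drug that can decapitate hair cells. The bundle and cuticular plate can remain after the body is lost, so an apparently full row may contain missing cells. Expect this to affect several percent of cells, enough to blur partial and complete rescue. Your plan would be reasonable for a similar gentamicin exposure, where such remnants are rarer. Here, every counted bundle needs a verified body.

First, stain all four groups for myosin VIIa alongside phalloidin. Keep the slides coded, although blinding alone cannot remove this error.

Next, mark a 220 μm stretch one fifth of the way in from the apex and another one fifth of the way in from the base. Analyze them independently so that protection in one cannot mask loss in the other.

Acquire optical sections through the full depth of the hair cells. Trace each bundle to its body section by section, because a maximum projection can make an adjacent body look attached.

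Sort what you see into complete cells, isolated bundles, and isolated bodies. Only complete cells enter the survival count. Give isolated bodies their own column, as some may be living.

Express each group as 100 × its mean complete-cell count / the vehicle mean complete-cell count. Compare the combination with cisplatin alone to assess protection, and with vehicle to see how much loss remains, giving confidence intervals.

Finally, divide isolated bundles by all bundles to obtain d for each group. Multiplying bundle-based survival by (1 − treated d) / (1 − vehicle d) gives intact survival and shows the size of the bias. Do not borrow a fixed correction, since the typical rate is uncertain and your antioxidant could alter it. Even full preservation at 48 hours would not establish that the cells work or will last.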